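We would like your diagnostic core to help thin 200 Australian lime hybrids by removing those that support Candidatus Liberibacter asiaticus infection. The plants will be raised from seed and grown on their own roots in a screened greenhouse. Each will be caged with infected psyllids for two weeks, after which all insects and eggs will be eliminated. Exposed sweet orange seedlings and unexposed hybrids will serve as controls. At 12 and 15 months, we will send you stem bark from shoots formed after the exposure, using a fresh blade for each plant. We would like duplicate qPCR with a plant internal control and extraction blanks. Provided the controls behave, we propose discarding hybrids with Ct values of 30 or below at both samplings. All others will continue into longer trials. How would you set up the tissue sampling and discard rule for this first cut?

The two possible mistakes have very different costs for you. A susceptible hybrid that slips through takes up space until the longer trials expose it, whereas a resistant one wrongly discarded is gone. So what could give a Ct of 30 or below, twice, in a plant that does not support infection?

Psyllids deposit bacterial DNA where they feed, and qPCR cannot tell that residue from living cells. However, you will remove all insects and eggs, then sample shoots that did not exist during exposure. A substantial signal there a year later, and again three months on, is very hard to explain without multiplication and spread. A susceptible rootstock could keep supplying bacteria to a resistant shoot, but your plants are on their own roots. Contamination and nonspecific amplification usually give late signals, and with fresh blades, clean blanks and negative unexposed hybrids, they are very unlikely to put the same plant under your cutoff on two dates.

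Missed infections are more plausible. Bark contains the phloem in which the bacterium lives, so it is an appropriate tissue, but colonisation is patchy and some plants may escape inoculation. Your sweet oranges will show that transmission worked overall, and the plant control will flag failed or inhibited extracts, though neither proves that every hybrid was challenged. Some susceptible plants will therefore remain among those you keep. That is acceptable because you are sending them for further testing without calling them resistant. You may also discard plants that carry the bacterium without becoming ill, which is consistent with your stated aim.

I would set it up just as you propose. Send bark from shoots formed after exposure at 12 and 15 months, and we will run the duplicates and controls. Provided those behave, discard hybrids at Ct 30 or below on both dates and keep all others, including those with conflicting results. I am confident that the plants you remove will be ones that support infection.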